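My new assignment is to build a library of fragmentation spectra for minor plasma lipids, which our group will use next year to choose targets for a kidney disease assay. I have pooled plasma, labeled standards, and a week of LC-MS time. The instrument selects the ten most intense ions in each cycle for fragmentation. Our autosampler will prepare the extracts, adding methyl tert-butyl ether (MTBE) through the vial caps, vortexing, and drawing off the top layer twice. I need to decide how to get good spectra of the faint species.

A faint lipid enters my library only if it ionizes and wins a scan, so I must first ask what competes with it. With standard PTFE/silicone caps, the needle will split the facing and the vortexer will throw MTBE onto bare silicone. Intense polysiloxane ions would follow. An exclusion list might save scans, but it would do nothing about ion suppression.

I will remove the source by using discs made solely of PTFE, which should bring that background down by two orders of magnitude or more. Pre-slit septa already expose silicone, and rubber backing helps much less. I also need a conical needle with a side port, since a blunt tip can cut plugs from the discs. The punctures will stay open, so I will add standards first, chill the queue to about 4°C, and keep waits short.

Less background does not guarantee more identifications, and I know of no firm figure for that gain. I will compare closures using the complete routine, checking blanks for the 74.019 Da ladder and counting usable spectra from the pool.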